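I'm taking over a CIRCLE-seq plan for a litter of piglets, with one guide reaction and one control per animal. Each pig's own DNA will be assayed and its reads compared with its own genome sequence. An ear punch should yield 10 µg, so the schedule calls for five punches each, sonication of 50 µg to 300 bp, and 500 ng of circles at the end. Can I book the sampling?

Sequence differences among outbred pigs are the obvious objection, but using each animal's own DNA and genome answers it. Less obvious is that the amount of sampling has been worked backwards from an assumed efficiency. Whenever that is done, any avoidable waste at the bench turns silently into extra collection.

The five punches follow from 1% recovery, a figure tied to sonication. Shearing might leave ends that resist ligation, an untested idea, but one that would matter when every surviving fragment needs an adapter on both. We could be taking four punches too many from each piglet. And since sonication sometimes recovers far below 1%, even five might fail.

I won't book yet. Poor circle yield is not built into CIRCLE-seq, and enzymatic fragmentation can lift recovery to about 7%. With so little evidence behind that number, I only suspect it will hold for pig ear. I'll extract archived ear tissue by the same method into buffer without EDTA, find the digestion time for 300 bp, and convert 3.5–4 µg to circles. Dividing 500 ng by the measured recovery gives the DNA needed per pig. If that comes in under 10 µg, I'll book one punch each.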